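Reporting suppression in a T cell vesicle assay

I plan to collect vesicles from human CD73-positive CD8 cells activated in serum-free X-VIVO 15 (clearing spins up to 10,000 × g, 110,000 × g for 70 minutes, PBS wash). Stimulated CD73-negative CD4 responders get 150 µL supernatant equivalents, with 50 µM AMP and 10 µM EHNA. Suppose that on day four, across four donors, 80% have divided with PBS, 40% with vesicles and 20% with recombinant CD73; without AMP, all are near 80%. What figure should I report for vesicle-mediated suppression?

Division falls from 80% to 40%, so suppression relative to PBS is (80 − 40)/80, or 50%. Medium components can pellet with vesicles, but anything directly inhibitory would also reduce division without AMP, and those cultures stay near 80%. A contaminant would have to act only when AMP is present, which is unlikely after serum-free culture and a wash. The pattern fits conversion of AMP to adenosine, as with recombinant CD73, which gives 75% suppression.

Calculate each donor's value against its own PBS control and give the mean and spread. Report about 50% AMP-dependent suppression (40 percentage points) at 150 µL supernatant equivalents, with 50 µM AMP and 10 µM EHNA.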